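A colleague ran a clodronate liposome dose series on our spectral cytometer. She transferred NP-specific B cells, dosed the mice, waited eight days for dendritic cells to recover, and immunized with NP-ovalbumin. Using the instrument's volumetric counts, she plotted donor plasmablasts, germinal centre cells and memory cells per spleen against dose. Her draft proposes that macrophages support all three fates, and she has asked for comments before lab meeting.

These plots cannot yet support that conclusion. Clodronate may shrink the whole B cell compartment for longer than dendritic cells take to return. If higher doses remove more B cells, every donor curve can slope downward even with intact priming. Not every laboratory sees this loss, and the evidence is slim, so she should look in her own files.

Her first figure should show total lymphocytes and B cells against dose, keeping CD138-positive, CD19-dim cells in the B cell gate. If the pool declines, she should replot each subset as 100 × subset events ÷ that mouse's B cell events, using host B cells if donors are numerous. She can then compare log values, blocked by experiment.

She also needs unimmunized recipients at each dose. Steady donor frequencies would justify the new plots. Steady donor numbers despite host loss would justify her original counts. If neither holds, she should divide responding counts by the mean unimmunized donor count at that dose.

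I would accept a selective effect for any subset that still declines after normalization and also loses share among donor cells.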